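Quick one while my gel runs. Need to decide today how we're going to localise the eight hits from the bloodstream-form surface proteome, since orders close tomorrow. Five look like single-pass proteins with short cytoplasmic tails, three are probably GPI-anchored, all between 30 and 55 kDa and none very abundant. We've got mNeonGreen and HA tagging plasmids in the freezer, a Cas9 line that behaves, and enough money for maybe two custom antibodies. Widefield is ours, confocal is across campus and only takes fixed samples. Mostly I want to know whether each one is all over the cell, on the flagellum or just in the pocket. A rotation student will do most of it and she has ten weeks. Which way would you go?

I'd tag all eight endogenously with mNeonGreen in your Cas9 line and use your widefield, which resolves those three patterns well. Order primers tomorrow and save the antibody money.

- Tag the single-pass proteins on the cytoplasmic end, usually the C terminus. Short tails can carry sorting signals, so confirm pocket or ER patterns with a tag elsewhere.
- For the GPI proteins, insert the tag just after the signal peptide cleavage site, because a C-terminal tag disrupts anchoring or is removed. Check that your N-terminal cassette supplies a signal peptide, or build one in.
- Order primers for HA versions too, as the smaller tag and antibody amplification can rescue misrouted or dim proteins. Add anti-HA if needed, and fluorescent tomato lectin, which marks the pocket at 4°C.

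Allow four weeks for making lines and checking two clones each by PCR and western, three for imaging and three for repeats. Have her start the GPI constructs first, since they're the likeliest to need redesigning.

Image live in PBS with glucose, or after five to ten minutes in 2% formaldehyde for longer exposures, always beside the parental line, since autofluorescence can pass for a weak signal. To stain an external HA tag, wash the cells in ice-cold PBS with glucose, then fix in 3% formaldehyde for ten minutes on ice. Warm fixation can block antibodies even with Triton, probably by cross-linking VSG over shorter proteins, though this may vary by target. Custom antibodies usually take two to three months, so reserve them for interesting hits that won't tolerate a tag.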